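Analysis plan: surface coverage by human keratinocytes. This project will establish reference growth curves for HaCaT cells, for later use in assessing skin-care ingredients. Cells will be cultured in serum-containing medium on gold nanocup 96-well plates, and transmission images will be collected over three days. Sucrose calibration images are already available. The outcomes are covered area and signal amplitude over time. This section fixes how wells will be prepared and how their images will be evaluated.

Use wells coated with polyethyleneimine (PEI) and seeded with 20,000 cells as the starting condition. Untreated gold and light seeding are simpler, but both can leave too little cell material within the sensor's shallow reach, so poor contact could be mistaken for poor growth.

Preparation will consist of 50 µL sterile PEI at 100 µg/mL, two hours at 37°C, and two sterile water rinses to clear the toxic excess. Blanks will be treated identically. Baselines will be acquired afterwards in warm medium, and cells added in 100 µL of that medium.

Because these settings derive from Caco-2 and reports vary between laboratories, a pilot will check PEI against bare gold, poly-L-lysine and collagen IV. It will span 0–1,000 µg/mL PEI and densities on both sides of 20,000. We will adopt the lowest concentration giving saturated signal, consistent replicates and healthy cells.

Frames will be taken at 15-minute intervals for 72 hours. In the most sucrose-sensitive channel, each pixel will have the mean cell-free background subtracted. A plateau will count as confluence only if staining agrees and coated blanks remain flat.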